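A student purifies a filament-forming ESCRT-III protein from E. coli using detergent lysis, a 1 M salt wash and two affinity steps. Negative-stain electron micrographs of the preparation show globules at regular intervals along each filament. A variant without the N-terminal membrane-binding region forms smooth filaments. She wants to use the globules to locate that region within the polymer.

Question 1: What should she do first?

She should assay both constructs for bacterial phospholipids, using chloroform–methanol extraction and mass spectrometry alongside a blank and standards. Lipid can apparently survive a purification like hers and resemble a domain.

Question 2: Why don't the spacing and the smooth variant settle the assignment?

Cargo repeats wherever its binding site repeats, and deleting the site removes both.

Question 3: What would justify calling the globules protein?

She would need a sensitive, negative lipid assay and globules of constant, domain-appropriate size. The micrographs alone establish neither identity.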